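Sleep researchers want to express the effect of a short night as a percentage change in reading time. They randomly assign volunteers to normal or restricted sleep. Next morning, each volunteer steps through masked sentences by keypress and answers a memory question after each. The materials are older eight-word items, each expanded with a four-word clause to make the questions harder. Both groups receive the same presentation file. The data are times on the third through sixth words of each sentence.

Suppose influences on reading time multiply. Taking logarithms gives

log(RT) = a + bS + f(L) + participant effect + item effect + error,

where S is 0 for normal sleep and 1 for restricted sleep, and f(L) represents the pace associated with total sentence length. The expected group difference is then

D = b + f(L_restricted) − f(L_normal).

The last two terms matter when groups read sentences of different lengths. Expansion can shorten times on untouched words by about a quarter, even with harder recall, so using eight-word items for only the rested group could badly distort D.

Here, one presentation file serves everyone. Both lengths are twelve, and

D = b + f(12) − f(12) = b.

The standard group comparison therefore estimates the sleep effect for these materials with no length adjustment. Fit log(RT) ~ sleep + (1 | participant) + (1 | item), including a by-item sleep slope if supported. Since exp(b) is the ratio of restricted to normal reading time, report 100 × (exp(b) − 1) and transform the confidence limits in the same way.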